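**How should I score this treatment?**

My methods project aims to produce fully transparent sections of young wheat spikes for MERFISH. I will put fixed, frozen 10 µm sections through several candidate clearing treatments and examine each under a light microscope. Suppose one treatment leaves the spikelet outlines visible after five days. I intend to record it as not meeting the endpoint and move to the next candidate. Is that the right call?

Outlines like these are what ordinary protease and detergent clearing leaves in young wheat inflorescences, even after days. The likely explanation is that the cell walls persist, since neither reagent breaks down cellulose.

That causes trouble when someone simply wants an expression map and borrows the animal tissue rule of clearing until nothing can be seen. Visible wheat sections give good MERFISH data on the MERSCOPE, so the rule would have that person rejecting usable slides. They should clear for a set time, inspect background and nuclear staining, and image.

In your project, though, transparency is the very thing you are trying to produce. Looking at the section measures your outcome directly, and a visible outline means the treatment has missed it. Your scoring is right.

Examine every candidate at the same microscope settings, and word the entry as "not transparent after five days", since transcript detection is a separate measurement. Mark this treatment as falling short of your endpoint and go on to the next one.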